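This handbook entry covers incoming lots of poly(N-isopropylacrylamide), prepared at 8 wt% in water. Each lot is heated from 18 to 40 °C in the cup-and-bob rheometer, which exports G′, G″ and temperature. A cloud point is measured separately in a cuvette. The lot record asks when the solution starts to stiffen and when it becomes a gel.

1. Qualify the ramp at 5 rad/s using 0.2, 0.4, 1 and 2 °C/min. Adopt a rate only if slower heating gives the same onset. Fast ramps can underreport the temperature, plausibly because the sensor lags the solution.

2. Verify the offset with a thermocouple in the sample. Results differ among laboratories, and sensor placement can reverse the sign. Cuvette trends cannot supply this correction.

3. Replace the solution between runs, since associations linger after cooling.

4. Repeat at 1 and 30 rad/s to confirm that the onset does not depend on frequency.

5. Enter the G′ upturn as "pre-gel onset." Expect it roughly a couple of degrees before gelation, while the liquid is still clear.

6. Enter the gel point as the temperature where isothermal sweeps give frequency-independent tan δ. Compute n = 2δ/π there, using radians. For qualified ramps, use the intersection of G′/cos(nπ/2) with G″/sin(nπ/2), because the unscaled curves may cross several degrees late.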